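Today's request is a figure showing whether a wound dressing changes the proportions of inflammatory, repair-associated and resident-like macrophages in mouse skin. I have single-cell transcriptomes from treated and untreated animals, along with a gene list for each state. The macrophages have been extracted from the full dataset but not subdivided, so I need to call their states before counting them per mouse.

My proportions depend on comparable scores. The binned controls in `score_genes` fit highly expressed markers poorly, offsetting each list differently, so one label could swallow related states and conceal a treatment effect. I'll use Adjusted Neighborhood Scoring on all animals together. After ordering genes by mean log-normalized expression, I'll exclude markers in the top 50. Each remaining marker gets as controls the 100 consecutive genes, omitting its signature, whose average best matches its mean. Per cell, I'll average marker minus control mean across each signature, take the highest, and only then count.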